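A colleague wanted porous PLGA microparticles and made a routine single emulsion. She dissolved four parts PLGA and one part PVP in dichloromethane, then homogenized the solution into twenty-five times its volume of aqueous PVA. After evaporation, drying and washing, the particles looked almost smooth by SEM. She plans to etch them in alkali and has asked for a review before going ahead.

Remake the batch with half as much polymer solution in the same bath. One part in twenty-five is 4% v/v, whereas this blend forms micron-scale pores at about 2–2.5%. From 3% upward, pores tend to shrink or vanish, so smooth surfaces are unsurprising.

She should not cut much further. Dropping to 1% sounds sensible, because water dissolves roughly 1–1.5% dichloromethane, but it leaves submicron pores. The useful range sits a little beyond saturation, and the starting rule is to divide the bath volume by fifty.

Etching is an unreliable remedy for particles made outside that range. Once she has a properly porous batch, she can open it further in 0.25 M sodium hydroxide and ethanol (30/70 v/v) for 0.5–3 minutes, followed by fiftyfold dilution in water. Five minutes risks destroying the cores.

These boundaries have limited support and may move with her polymer grade, concentration, mixing or evaporation. She should therefore prepare 1.5%, 2%, 2.5% and 3% batches, with everything else fixed, and image several particles from each.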